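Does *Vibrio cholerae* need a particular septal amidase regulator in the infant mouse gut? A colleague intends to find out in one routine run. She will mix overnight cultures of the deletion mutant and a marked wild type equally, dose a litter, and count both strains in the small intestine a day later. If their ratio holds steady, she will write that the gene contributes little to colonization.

That conclusion could dismiss a gene that growing cells badly need. In infant mice, a *V. cholerae* envelope mutant can nearly match wild type from an overnight dose yet trail about 50-fold from an exponential one.

She should dose a second group with a 1:1 mixture harvested at OD600 0.2 to 0.3 and diluted 1:100, against 1:1,000 for the overnight cultures. Each mouse's index is its mutant-to-wild-type ratio divided by that of its inoculum. My recommendation is to run both groups and report a defect if the exponential indices are clearly lower.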